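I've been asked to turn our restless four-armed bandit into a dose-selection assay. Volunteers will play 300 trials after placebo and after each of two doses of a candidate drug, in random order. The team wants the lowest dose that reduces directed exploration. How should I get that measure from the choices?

Any measure will be a coefficient estimated beside things I've held fixed, and convention would fix repetition at one trial's memory. A mistaken restriction tends to resurface in the unrestricted numbers. I remember that dengue prevalence estimates can run high at new sites, probably because the methods allow only prevalence to differ and so blame it for other differences.

My exploration coefficient would take the blame for older repetition, since habit returns people to arms they're fairly sure about. A dose that weakened habit while reducing exploration could look inactive, and we'd choose too high. I don't know that this drug does both.

I therefore won't rely on a previous-choice bonus. I'll fit a decaying trace of the entire choice history, reset each session, with shifts at each dose on trace weight, update rate, exploration and inverse temperature. Counting distinct alternatives since an arm's last selection can equal or outperform Kalman uncertainty, so I'll cross-validate both bonuses. Before recommending a dose, I'll simulate changes in only the trace's weight or rate, and check that they don't come back as exploration effects.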